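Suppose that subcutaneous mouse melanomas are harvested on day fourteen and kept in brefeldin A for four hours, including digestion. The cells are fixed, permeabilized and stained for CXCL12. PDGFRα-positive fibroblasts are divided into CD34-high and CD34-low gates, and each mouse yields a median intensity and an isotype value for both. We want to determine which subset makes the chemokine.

Consider what contributes to a cell's fluorescence. There is internal CXCL12, I, surface-bound CXCL12, S, and background, B. After permeabilization, antibody reaches both pools:

P = I + S + B.

An isotype estimates only B. Brefeldin A raises I in secreting cells without clearing S. One measurement therefore leaves two unknowns, and S can outweigh I in one subset while being minor in another.

A second equation requires a matched aliquot, stained cold and intact before fixation and permeabilization, with the same antibody, concentration and settings and its own background control:

U = S + B′.

Taking medians for each subset in each mouse gives:

I ≈ (P − B) − (U − B′).

The surface fraction is approximately (U − B′)/(P − B).

Fixation changes staining, so S cancels imperfectly. Check this unvalidated estimate by masking surface epitopes with unlabeled antibody of the same clone before internal staining.

Finally, I includes both synthesized and endocytosed protein, which these equations cannot separate. Measure Cxcl12 transcript in each sorted subset, and assign production where transcript and I agree.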